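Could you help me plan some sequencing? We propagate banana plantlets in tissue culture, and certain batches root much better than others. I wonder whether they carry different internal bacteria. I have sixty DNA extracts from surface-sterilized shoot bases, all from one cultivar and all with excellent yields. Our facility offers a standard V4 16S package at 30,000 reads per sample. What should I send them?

Send only a few pilot libraries for now. Your excellent yields are mostly banana DNA, whose organelle genes could consume nearly all the V4 reads.

Make the pilot with 799F/1193R, which amplify V5–V7 and discriminate against chloroplasts. Cut out the bacterial band, leaving the longer mitochondrial one behind, and classify the reads. This almost eliminates host in some labs' material and leaves over 90% in others. A gel cannot tell you which you have, since chloroplast and bacterial products run together.

If banana reads are rare, carry on. If they dominate, get your cultivar's small-subunit rRNA sequences for the offending organelles. Order oligos that match those exactly and bacteria poorly, with 3′ C3 spacers and melting temperatures above the primers'. Add them to the first PCR, initially at five- to tenfold excess over primer, and tune concentration alongside annealing temperature. Keep the size selection.

Sequence three extracts with and without blockers, plus a blank, to check enrichment and missing taxa. Then set your read order by dividing the bacterial depth where rarefaction flattens by your lowest bacterial fraction.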